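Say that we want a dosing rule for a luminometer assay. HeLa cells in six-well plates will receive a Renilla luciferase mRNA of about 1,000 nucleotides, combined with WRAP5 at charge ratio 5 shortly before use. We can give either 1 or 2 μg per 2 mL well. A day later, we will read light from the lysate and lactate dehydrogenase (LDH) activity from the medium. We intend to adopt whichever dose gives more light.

Light reports how much luciferase is present, so a well can be bright and injured at once. The rule needs a separate measure of injury.

LDH enters the medium when membranes leak. Untreated wells supply the background U, and wells lysed with 0.1% Triton supply the maximum M. A treated reading T therefore corresponds to 100 × (T − U) ÷ (M − U) percent toxicity. We should maximize light only among conditions below 20%.

Fresh 2 μg is expected to reach or exceed that limit, whereas fresh 1 μg is nontoxic and becomes our baseline. A third candidate is 2 μg stored already mixed at 4 °C for 30 or 90 days, which causes very little leakage and still expresses.

Low leakage alone cannot rank this candidate, since storage might simply reduce the effective dose. Ranking requires all three conditions on one plate, made from the same stocks. If fresh 2 μg falls below the limit there, storage is unnecessary. If it does not, stored particles win only by staying below the limit and giving more light than the baseline in two batches. Without that result, choose fresh 1 μg.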